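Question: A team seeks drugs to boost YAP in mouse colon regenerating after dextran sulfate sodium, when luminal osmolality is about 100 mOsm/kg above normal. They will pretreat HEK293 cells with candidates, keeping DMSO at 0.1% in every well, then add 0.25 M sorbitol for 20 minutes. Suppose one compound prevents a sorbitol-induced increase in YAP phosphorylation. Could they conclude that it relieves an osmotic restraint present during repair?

Model answer: A solvent effect cannot explain the difference, since all wells receive equal DMSO.

The weakness is that the drug is tested at one stress level and intended for another. Where separate mechanisms govern mild and intense stress, an assay can select inhibitors of a process that the tissue never runs.

This screen imposes two and a half times the colonic rise, within the range where LATS increases inhibitory YAP phosphorylation. The compound opposes that increase, but the assay may have created the very restraint being relieved. The conclusion does not follow.

The colon's change is equivalent to about 0.1 M sorbitol. At that level the response can be inverted, with less phosphorylation and more target expression, dependent on OXSR1 and apparently not on NLK. As this is not seen consistently across laboratories, the team should first test 0, 0.05, 0.1, 0.2 and 0.4 M for 20 minutes at one density. They should then retest the compound against vehicle at 0.1 M, measuring phospho-YAP relative to total YAP and CTGF and CYR61 transcripts, to learn whether it adds any activation at the relevant dose.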